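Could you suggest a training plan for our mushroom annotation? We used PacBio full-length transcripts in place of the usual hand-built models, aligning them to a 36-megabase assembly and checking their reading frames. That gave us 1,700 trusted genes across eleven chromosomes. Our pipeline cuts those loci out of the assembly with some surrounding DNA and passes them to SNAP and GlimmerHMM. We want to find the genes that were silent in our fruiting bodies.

Settle how much surrounding DNA each program gets before adjusting any finer settings. Your transcripts establish the exons, but the genomic flanks still train the intergenic model. Going from 250 to 1,000 bases can take up to about ten points off SNAP's exon scores, comparable to discarding most of your training genes. GlimmerHMM may be unaffected or slightly better, so one shared export can quietly handicap one program.

1. Lock away one chromosome's trusted genes for the final test. Withhold a separate group for tuning.
2. Export the remainder with 250, 500 and 1,000 bases on each side. Recalculate exon coordinates and verify that all three files contain identical genes.
3. Train both programs on each file. Run all six models across the chromosomes carrying the tuning genes.
4. Evaluate only from each tuning gene's start codon to its stop codon. Predictions elsewhere could be your silent genes. Count an exon as correct when both boundaries match. Sensitivity is correct exons over reference exons, and specificity is correct exons over predicted exons.
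5. Pick a length for each program at the level you need, whether nucleotide, exon or whole gene. Whole-gene scores can stay flat while exon scores fall, so do not substitute one for another.
6. Give the programs separate exports unless one length suits both. If the pipeline forces sharing, favor the program whose accuracy changes more, probably SNAP.
7. Resample the training genes to confirm the ranking, then score the reserved chromosome once. Repeat the comparison when more transcripts arrive, since a penalty that is slight with few genes can become large with many.

The evidence is narrow, the mechanism is unconfirmed, and lengths outside this range are untested. Your mushroom may prefer different values, and a point or two may be noise. If comparison is impossible, 250 bases is a reasonable start for SNAP in a compact genome.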